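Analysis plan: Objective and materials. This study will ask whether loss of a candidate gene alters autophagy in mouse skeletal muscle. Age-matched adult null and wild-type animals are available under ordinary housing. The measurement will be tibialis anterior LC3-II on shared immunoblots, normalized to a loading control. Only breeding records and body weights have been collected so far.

**Outcome.** Because resting LC3-II cannot distinguish synthesis from breakdown, we will estimate flux as mean LC3-II after colchicine minus mean LC3-II after vehicle. Mice will receive 0.4 mg/kg or vehicle intraperitoneally at 0 and 24 hours, with tissue taken at 48.

**Decision rule.** Colchicine generally elevates LC3-II in fed muscle, but reports are inconsistent. A pilot in our fed wild types will therefore verify the response and provide variance for sample sizes. Clear accumulation will permit a fed-only study. Otherwise, or if induced flux becomes an objective, both genotypes will gain drug and vehicle arms fasted during treatment. The dose will remain fixed, given possible lethality at 0.6 mg/kg.

**Welfare.** Any fast will be explicitly approved, closely monitored and limited to the shortest piloted duration yielding accumulation, with unrestricted water.

**Inference.** We will test the genotype-by-colchicine interaction separately for each feeding condition. Should fed wild types fail to respond, basal flux will be declared unresolved. Fasted contrasts will support claims about induced flux only. Vesicle counts from electron micrographs and LC3 mRNA will serve as supporting checks.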